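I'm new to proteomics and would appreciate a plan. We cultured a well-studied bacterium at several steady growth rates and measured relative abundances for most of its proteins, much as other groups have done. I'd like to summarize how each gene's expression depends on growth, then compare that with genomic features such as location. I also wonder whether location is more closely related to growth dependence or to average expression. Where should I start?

A slope of expression against growth rate carries the errors and culture conditions of the study that produced it. For many genes, another study will give the opposite sign, and one dataset can miss a chromosome-wide trend or show it backward. So treat your experiment as one contribution among several.

Start with those other groups, since this matters most. Take every wild-type, steady-state dataset with a growth range of twofold or more, aiming for dozens of conditions. Ribosome profiling counts if synthesis is an acceptable proxy for you.

Put everything on one reference genome and into copy fractions, dividing mass fractions by molecular weight and renormalizing. Within a dataset, drop genes seen in fewer than half the conditions. Add a pseudocount near the lowest detected fraction, around 10⁻⁸, and also run a version with zeros missing, because they can drive the fit.

Next, regress ln(fraction) on growth rate one dataset at a time, with at least three conditions per fit. Otherwise, differences between laboratories can look like growth responses. From the slopes k and standard errors SE, compute Σ(k/SE²)/Σ(1/SE²) for each gene present in most datasets. Make sure a small study with luckily tight fits isn't deciding the answer. Report how often signs agree and what trend each dataset gives alone.

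Finally, sample about 100 random sets of conditions at each of several sizes, redo the calculation, and plot the correlation with location against size. If it is still gaining strength at the end, the real association is probably stronger. Do this for average expression too. Means settle sooner than slopes, so sparse data can unfairly favor them.

Evidence that more conditions help comes from few species, so rely on your own curve. The cutoffs are adjustable defaults, and the final values describe an average across environments rather than any single limitation.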